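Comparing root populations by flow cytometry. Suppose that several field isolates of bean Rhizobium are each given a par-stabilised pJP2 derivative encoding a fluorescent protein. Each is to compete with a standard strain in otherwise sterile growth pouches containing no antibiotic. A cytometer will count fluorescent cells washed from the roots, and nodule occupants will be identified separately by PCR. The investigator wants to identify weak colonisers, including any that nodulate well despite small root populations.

The cytometer recognises an isolate only through a plasmid that nothing is selecting for. Some wild bean rhizobia lose the related pGM01, although a reference strain keeps it. Should this reporter behave similarly, plasmid-free descendants would escape the fluorescence gate just as they escape counting on antibiotic agar. My own view is that few fluorescent cells alongside good nodulation, in an unstable strain, point to loss on the root, though a weak coloniser might also make up ground during infection.

Grow each isolate alone for about 20 generations without antibiotic, spread it on nonselective agar, and patch about 100 colonies onto the vector's antibiotic. For isolates whose counts fall, repeat the patching with colonies recovered nonselectively from singly inoculated roots. If nearly all are resistant, plasmid loss does not account for the decline. Otherwise the fluorescent count is a lower bound, and a chromosomal fluorescent tag, validated against the untagged parent, is a reasonable next approach.

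In this comparison, rank the stable isolates by cytometry and recount the others before calling any of them weak.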